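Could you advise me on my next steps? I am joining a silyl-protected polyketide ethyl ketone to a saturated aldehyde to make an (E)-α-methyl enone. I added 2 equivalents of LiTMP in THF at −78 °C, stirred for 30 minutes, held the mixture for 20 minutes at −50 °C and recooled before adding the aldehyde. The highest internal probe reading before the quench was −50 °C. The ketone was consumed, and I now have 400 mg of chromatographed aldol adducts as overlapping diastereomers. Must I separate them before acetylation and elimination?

You can pool them and carry on as usual.

The history of the adducts becomes a concern when a complex ethyl ketone has warmed above −30 °C during enolization with LiTMP. That can leave about a quarter of the final enone as the Z isomer, possibly because a different mixture of aldol diastereomers forms. Your internal temperature never passed −50 °C, so that cause is absent. Expect excellent E selectivity, with no need to repeat the aldol or screen temperatures.

1. Combine all the adduct fractions, concentrate them and dry the residue. Separating the diastereomers would cost time and material, and the two new stereocenters are lost in the elimination.
2. Dissolve the mixture in THF and cool it to 0 °C. Add DMAP (5 equivalents) and acetic anhydride (4 equivalents), and stir for 30 minutes.
3. Check by TLC that the alcohols have been consumed, quench with pH 7 buffer, extract and purify. Keep the diastereomeric acetates together.
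4. Stir the acetates with DBU (35 equivalents) in THF overnight at room temperature. Quench with pH 7 buffer and extract.
5. Take the usual crude proton NMR spectrum and integrate the β-vinyl signals to record the isomer ratio. With a saturated aldehyde as the partner, the E enone should appear near δ 6.6, and any Z signal will normally lie upfield of it.
6. Purify the enone and confirm its geometry by an NOE between the α-methyl group and the γ-protons.

Your silyl ethers suit these conditions, so the protecting groups need no change. A reasonable yield to plan on is 60–65% across the aldol addition, acetylation and elimination.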